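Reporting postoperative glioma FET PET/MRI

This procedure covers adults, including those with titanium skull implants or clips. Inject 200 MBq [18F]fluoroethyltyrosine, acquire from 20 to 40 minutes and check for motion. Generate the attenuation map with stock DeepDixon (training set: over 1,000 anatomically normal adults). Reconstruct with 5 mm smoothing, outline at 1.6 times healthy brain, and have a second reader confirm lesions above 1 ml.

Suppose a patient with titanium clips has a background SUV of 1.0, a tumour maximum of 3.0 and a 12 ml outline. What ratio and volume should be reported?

My first question is whether a network trained on normal anatomy can produce an adequate attenuation map after a craniotomy. Titanium leaves a small signal void on Dixon images, which could be rendered as air, bone or soft tissue, and the network may smooth over the surgical defect.

How much would that matter? Titanium clips are small and cause much less MR artefact than steel. At 511 keV, misclassifying a few millimetres of metal or bone affects only some of the lines of response through the tumour. The network also works from this patient's own images, so most of the head should be represented correctly. My rough expectation is an error of a few percent near the clips and less elsewhere, with any shared error cancelling in the ratio.

The outline is more sensitive, since it depends on a threshold. Even so, a local 3% error would move the ratio only to about 2.9 or 3.1 and the volume by roughly a millilitre. To bring the peak below 1.6, the uptake would have to fall by nearly half, which small clips cannot plausibly account for. I would glance at the attenuation map for a large false air pocket, but nothing described suggests one.

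I would report a maximum tumour-to-background ratio of 3.0, from 3.0 divided by 1.0, and a biological tumour volume of 12 ml, outlined at SUV 1.6. As it exceeds 1 ml, the lesion goes to the second reader for confirmation.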